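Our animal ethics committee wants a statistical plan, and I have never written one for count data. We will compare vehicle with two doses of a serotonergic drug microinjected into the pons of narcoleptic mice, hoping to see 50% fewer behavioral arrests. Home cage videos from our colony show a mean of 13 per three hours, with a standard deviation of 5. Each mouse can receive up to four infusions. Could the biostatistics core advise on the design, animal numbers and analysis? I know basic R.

Pilot before fixing numbers. Pontine cannulation plus vehicle infusion can cut arrests by about 95%, possibly through stress. Provisionally expect 0.65 per session, leaving almost nothing to suppress.

1. Record about four pilot mice before surgery, after recovery and after vehicle. Try raising counts with longer recovery, habituation, remote infusion or chocolate, all unproven remedies. If counts stay low, consider intraperitoneal dosing, which preserves baseline but sacrifices localization.

2. Give each study mouse all three treatments, randomizing equally to the six possible orders. Infuse at dark onset, at least three days apart (longer for a long-acting drug), and reserve the fourth infusion for technical failures.

3. Define the primary outcome as arrests per three hours, scored blind. Prespecify exclusions, including histological misses.

4. For 80% power at a two-sided alpha of 0.025 per dose, use `n = 9.5 * (1/m + 1/(R*m)) / log(R)^2`, where m is the vehicle mean and R is 0.5. You need 92 completing mice at m = 0.65, but 12 at m = 5. Extra variability raises this, so confirm by negative binomial simulation from pilot data. Add a third for misplaced or blocked cannulas.

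5. Fit `glmmTMB(arrests ~ treatment + period + (1|mouse), family = nbinom2, data = d)`, with predictors coded as factors. Check residuals with DHARMa, and use Poisson if overdispersion is negligible.

6. Compare each dose with vehicle using emmeans with Dunnett adjustment, reporting rate ratios, 95% confidence intervals and preoperative counts. Add a secondary analysis with log time awake as an offset, because sedation also reduces arrests.

Request staged approval, with permission to reassess numbers from pooled, blinded counts after six study animals.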